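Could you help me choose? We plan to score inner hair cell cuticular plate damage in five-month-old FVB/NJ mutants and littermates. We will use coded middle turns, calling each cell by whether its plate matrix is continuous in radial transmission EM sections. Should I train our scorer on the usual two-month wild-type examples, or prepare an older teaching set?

Your age gap would matter if damage were recognised by contour, since unrelated changes can produce the same bulge. Healthy FVB/NJ plates can enlarge and acquire a small knob by about four months, even with good hearing. In scanning EM this can pass for pathological swelling, and separating the two takes age-matched controls and a look inside.

That confusion requires the interior to be hidden, however, and you will see it in every cell you score. An older normal plate remains dense and homogeneous even where it overhangs a neighbour, so it passes your continuity test just as a young one does. Use the usual examples and score as planned.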